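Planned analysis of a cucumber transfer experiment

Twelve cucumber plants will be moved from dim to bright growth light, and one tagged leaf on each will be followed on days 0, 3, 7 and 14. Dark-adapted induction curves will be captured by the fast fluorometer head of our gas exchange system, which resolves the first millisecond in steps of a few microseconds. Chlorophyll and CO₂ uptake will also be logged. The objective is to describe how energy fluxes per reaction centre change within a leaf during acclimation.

Using each leaf as its own control does not cancel a bias that changes over time. Conventional JIP-test fluxes ignore energy transfer between photosystem II units, which slows the initial rise and depresses the estimates on any instrument. If this connectivity declines after transfer, fluxes could appear to climb for that reason alone.

Curvature will therefore be estimated afresh at every visit, from the signal at 50, 100 and 300 µs, at 2 ms (FJ) and at its maximum (Fm):

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

We will verify that the pulse and detector have settled by 50 µs and review negative or extreme C values. Absorption, trapping, electron transport and dissipation per centre, calculated from an F50 origin, will each be multiplied by that recording's 1 + C.

The same repeated-measures model will be fitted to adjusted and unadjusted fluxes. Trends that fade or change sign will be declared model-dependent. Since the adjustment lacks independent verification, both time courses will be checked against chlorophyll and CO₂ uptake per absorbed photon.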